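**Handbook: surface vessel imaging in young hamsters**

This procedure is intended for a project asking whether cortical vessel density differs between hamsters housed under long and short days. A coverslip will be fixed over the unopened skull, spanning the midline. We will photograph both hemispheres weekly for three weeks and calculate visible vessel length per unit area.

Start with UV-cured NOA61 adhesive, and remove all bubbles before curing. In mice, it shows more vessels and leaves fewer permanent blind patches than one wet layer of cyanoacrylate or Metabond-like methacrylate under glass. Watch for the same problem in hamsters, where the benefit needs confirming.

1. **Compare first, because labs get different results.** Build about three windows each with NOA61 and our usual glue on fresh surplus cadavers. Score obscured area blind after an hour, trusting only gaps beyond the within-method spread.
2. **Clean and dry the skull.** Debris obstructs the view. Skip chemical pretreatment.
3. **Add a small, bubble-free central drop, lower the glass, and fill from the sides.** Check the fit, since the 10 mm coverslip, 0.13–0.16 mm thick, is sized for mice.
4. **Remove leftover bubbles under magnification.** Once cured, they stay.
5. **Cover the eyes and cure at 310–330 nm for two to five minutes, until solid.** Longer exposure risks heating.
6. **Inspect the first live hamsters weekly.** Cadavers may not predict living bone.

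Unless our usual windows stay uniformly clear in live hamsters, proceed with NOA61.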